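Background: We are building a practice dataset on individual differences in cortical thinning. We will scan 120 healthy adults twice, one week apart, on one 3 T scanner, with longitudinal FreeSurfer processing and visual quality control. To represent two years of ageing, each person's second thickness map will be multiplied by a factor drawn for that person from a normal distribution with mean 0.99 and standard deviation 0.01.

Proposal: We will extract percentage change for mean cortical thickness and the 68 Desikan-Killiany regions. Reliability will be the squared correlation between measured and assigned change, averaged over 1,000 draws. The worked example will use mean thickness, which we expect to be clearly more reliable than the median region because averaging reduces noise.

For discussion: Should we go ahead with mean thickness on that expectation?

Multiplying a person's whole map by one factor gives every region, and the mean, exactly the same assigned percentage change. Averaging therefore cannot dilute our signal, which has a standard deviation of one percentage point everywhere. The factor also scales the error in the second scan, but only by about one percent, which is negligible. Since we draw it independently of the scans, reliability will be close to one divided by one plus the variance of the rescan percentage difference.

The comparison thus depends on whether the mean has less rescan noise than the median region. Hydration, motion and image contrast can shift thickness across the whole cortex, and that shared error won't average away. However, the regions carry it too, along with local errors in surface placement and parcel boundaries that largely do cancel. Purely as an illustration, shared error with a standard deviation of one point and independent local error of one and a half would give a regional reliability of about 0.24, against nearly 0.5 for the mean. The advantage would become slight only if local error were small beside the shared error and the assigned spread, which seems unlikely for a typical Desikan-Killiany parcel, even with longitudinal processing.

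The longitudinal template could in principle pull two time points together and shrink a real change, but we apply our factor to the finished maps, so it cannot shrink ours. True ageing over one week is negligible. Our 1,000 draws all reuse the same scan errors, so they only smooth out the randomness of the assigned factors, but 120 people should be enough to show a gap of the size we expect.

Real thinning varies across the cortex, so the result will describe the uniform thinning we have simulated, which is fine for a practice dataset. We can be quite confident that mean thickness will clearly beat the median region, even though its absolute reliability may be only moderate. We should go ahead with it as proposed.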